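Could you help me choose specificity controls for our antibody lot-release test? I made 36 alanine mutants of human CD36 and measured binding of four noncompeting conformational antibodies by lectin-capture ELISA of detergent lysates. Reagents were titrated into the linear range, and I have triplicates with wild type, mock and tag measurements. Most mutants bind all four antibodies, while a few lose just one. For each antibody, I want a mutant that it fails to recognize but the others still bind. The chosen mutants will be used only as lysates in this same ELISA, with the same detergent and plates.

You can choose them from the data you have. A lysate ELISA can mislead when it is used to claim that a fold tolerates substitution, because mutants that bind well after extraction and capture may look misfolded in cells. That claim would require repeating the panel on membrane-associated protein. Your controls will only ever be used in the format you have already measured, so cell staining would not change your choice.

1. Calculate percent binding for each antibody and the tag as 100 × (mutant − mock)/(wild type − mock).
2. Drop mutants expressing below about 40% of wild type, since scarce antigen makes a poor specificity control.
3. For each antibody, find mutants that give less than 25% binding with it and more than 75% with the other three.
4. Take the candidate with the clearest separation across the triplicates.

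Keep the lysate and antibody concentrations you established during titration. In the release protocol, describe each control as showing selective loss of binding after solubilization and lectin capture.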